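Dear colleague,

Flavopiridol is given to zebrafish larvae to hold a kinase inactive so that its role can be studied. Over several days, though, phosphorylation of its target can return despite daily renewal, possibly because the larvae make more kinase.

Psychologists likewise play mood clips before each block of choices. Ratings keep responding, but the influence on choices shrinks, for no established reason. In neither field does maintaining the input guarantee the effect.

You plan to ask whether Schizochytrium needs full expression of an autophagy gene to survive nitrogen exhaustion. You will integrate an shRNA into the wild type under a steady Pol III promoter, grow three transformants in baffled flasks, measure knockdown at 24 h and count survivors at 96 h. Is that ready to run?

Your treatment has three days in which to weaken between verification and outcome, as prolonged treatments often do. The promoter supplies your renewed dose, but target mRNA is the response that must persist. Good survival could persuade you that cells manage on much less expression than they really have.

Knockdown in this organism fades even while the promoter's native transcript stays level, perhaps because it lacks an amplifying RNA-dependent RNA polymerase (RdRP). An added RdRP wins back around 20% at 96 h, so provisionally read an early 80% as 60–67% at the end.

Please add RNA samples at 60 and 96 h, with matched parental cultures. If repression proves too shallow, compare the construct with and without fission yeast RdRP throughout the run.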